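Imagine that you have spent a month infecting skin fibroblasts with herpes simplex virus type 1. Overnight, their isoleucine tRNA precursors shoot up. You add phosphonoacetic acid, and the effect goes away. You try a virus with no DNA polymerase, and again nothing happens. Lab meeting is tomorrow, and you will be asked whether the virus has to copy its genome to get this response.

Tell them you don't know yet. Both times you stopped the copying, you also lost most of the viral RNA, and perhaps that is what the cell notices. So try an ICP4 mutant, which copies no DNA but pours out immediate-early transcripts. Add spike-ins to equal RNA from each condition, remove ribosomal RNA, sequence, and divide viral counts by spike-in counts to see how much each virus really expresses. If the precursors rise and qPCR confirms that the mutant never replicated, that one result overturns the requirement, however many inhibitors seemed to support it.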